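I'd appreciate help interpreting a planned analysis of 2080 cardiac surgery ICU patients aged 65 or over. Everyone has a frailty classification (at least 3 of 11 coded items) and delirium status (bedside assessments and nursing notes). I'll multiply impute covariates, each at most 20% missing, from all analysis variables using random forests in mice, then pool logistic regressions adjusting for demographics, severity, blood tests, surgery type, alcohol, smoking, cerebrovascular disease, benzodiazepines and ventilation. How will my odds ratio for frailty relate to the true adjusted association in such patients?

The key detail is that frailty and delirium are known for everyone, so imputation touches only the adjustment variables. Could poorly imputed values still create an association? They would have to misrepresent a strong confounder badly enough to leave much of its effect uncontrolled. Here at least 80% of each covariate is observed, and including frailty and delirium in the imputation helps preserve their relationships with the rest. Even if missingness depends somewhat on the unseen value, as when albumin is measured mainly in sicker patients, only a fraction of that covariate's adjustment is affected. That could nudge the estimate but is very unlikely to manufacture a substantial association.

Your pooled odds ratio should therefore lie close to the true adjusted association, within sampling error. Use around 20–40 imputations and pool the log odds ratios with Rubin's rules, so that the interval includes the uncertainty from missing values. Report it as the odds of delirium in frail relative to non-frail patients who are alike on the listed covariates.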